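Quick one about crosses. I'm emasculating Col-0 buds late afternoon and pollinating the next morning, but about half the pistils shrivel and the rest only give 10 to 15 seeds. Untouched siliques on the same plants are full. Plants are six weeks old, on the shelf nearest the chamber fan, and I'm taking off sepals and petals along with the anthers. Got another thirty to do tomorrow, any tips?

My best bet is that the stripped pistils are drying out in the draught. Full siliques on untouched flowers mean fertility is fine, and the low seed set probably reflects partial drying or stigmas that aren't quite ready. For tomorrow's thirty:

1. Move the plants away from the fan and water them well tonight.
2. Choose the largest two or three closed buds per inflorescence, with white just showing and no pollen shed. At six weeks the main stem may be running out, so use vigorous side shoots if their buds are fatter. Remove nearby siliques, open flowers and smaller buds.
3. Ease each bud open and take only the six anthers, leaving the sepals and petals as shelter where you can. Avoid gripping the pistil or pedicel, since bruising also causes shrivelling.
4. Cover each inflorescence with a loose tent of cling film.
5. Pollinate when the stigma looks fluffy. If it is still smooth the next morning, give it another day.
6. Use freshly opened, visibly shedding donor flowers and dab until the stigma is yellow. Repeat the following morning, then remove the cover a day later to avoid mould.

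Look at the pistils under the dissecting scope before pollinating. Local browning or a kink suggests forceps damage, while even withering suggests drying. Plump pistils that go on to set few seeds point to timing or too little pollen.

Leave two emasculated buds unpollinated to check for selfing, and if your donor is another genotype, give two others Col-0 pollen to see whether the donor is limiting. Successful crosses should be clearly elongating within three days, and good ones often give 30 or more seeds.

If you still lose many overnight, emasculate the oldest unshed buds in the morning, pollinate immediately and repeat the next day.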